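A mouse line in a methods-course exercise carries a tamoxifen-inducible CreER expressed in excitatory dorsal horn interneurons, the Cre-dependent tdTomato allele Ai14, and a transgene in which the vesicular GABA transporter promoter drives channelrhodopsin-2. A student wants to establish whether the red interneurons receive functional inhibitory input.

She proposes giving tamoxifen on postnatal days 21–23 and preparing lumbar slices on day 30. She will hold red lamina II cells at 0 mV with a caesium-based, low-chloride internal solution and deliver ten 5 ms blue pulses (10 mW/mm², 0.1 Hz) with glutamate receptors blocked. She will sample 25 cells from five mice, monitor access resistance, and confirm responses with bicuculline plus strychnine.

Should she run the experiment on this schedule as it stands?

The schedule first has to allow labelling. Seven days after the last dose is a reasonable interval for recombination and accumulation of a reporter as bright as Ai14, and incomplete labelling would only leave fewer cells to choose from. Tamoxifen also acts on oestrogen receptors and some ion channels, and its metabolites may not have cleared entirely by day 30. That could alter response size, but she is asking whether a connection exists, and residual drug would not be expected to create a light-locked synaptic current.

The light used to find red cells could also stimulate channelrhodopsin. However, green-yellow excitation activates it weakly, and any desensitisation should recover during the minutes needed to establish a recording. The blue pulses deliver only 0.05 mJ/mm² each, ten seconds apart, so heating should be negligible.

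Could the recorded cell produce its own photocurrent through stray transgene expression? At 0 mV, channelrhodopsin is close to its reversal potential, whereas low internal chloride gives inhibitory currents a strong outward driving force. A direct photocurrent would also survive the antagonists. Caesium blocks the potassium currents behind GABA-B responses, so she will miss slow inhibition, but fast inhibition is enough to answer her question.

That leaves the bath drugs. Glutamate blockade removes background excitation from the inhibitory neurons, but light drives them directly, so they should still release transmitter. Some bicuculline salts also block SK potassium channels, though with caesium inside the cell, these are not a credible source of a fast outward response. Adding strychnine covers the glycinergic neurons that this promoter also targets. Access monitoring will help distinguish true block from a deteriorating recording, and 25 cells from five mice is a reasonable sample for showing that the input recurs across animals.

Yes, she should run the experiment on the proposed schedule.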